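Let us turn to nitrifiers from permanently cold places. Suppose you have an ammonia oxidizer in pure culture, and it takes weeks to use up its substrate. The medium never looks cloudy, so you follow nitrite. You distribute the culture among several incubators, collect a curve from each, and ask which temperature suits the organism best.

Your steepest curve may belong to a sprinter. One batch spans few generations, and cells that flourish briefly in warmth can slow in the next passage, then slow again. So transfer the leader, its neighbors and a control at the usual temperature, at matching nitrite and dilution, until each has completed three passages or more. Compare their log-nitrite slopes. Among temperatures that hold their rate, the fastest is your optimum. We don't know how widespread this fading is, and your transfers are the test. For the coldest incubators, set aside about a year.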